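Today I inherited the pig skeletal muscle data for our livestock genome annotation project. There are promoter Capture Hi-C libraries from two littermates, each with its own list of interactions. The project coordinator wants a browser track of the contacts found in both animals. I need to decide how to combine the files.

I shouldn't demand identical fragments, since even good libraries are sparse enough for peaks to shift. Exact agreement runs from below a tenth with ChiCMaxima to about half with GOTHiC, and it doesn't rank loop quality.

I'll plot distances between nearest calls for the same bait across animals, choose a cutoff, probably 20 kb, and keep contacts supported within it. More will match, but my track won't resolve single enhancers. This hasn't worked equally well everywhere, so I'll check that the two pigs' smoothed profiles really share those peaks.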